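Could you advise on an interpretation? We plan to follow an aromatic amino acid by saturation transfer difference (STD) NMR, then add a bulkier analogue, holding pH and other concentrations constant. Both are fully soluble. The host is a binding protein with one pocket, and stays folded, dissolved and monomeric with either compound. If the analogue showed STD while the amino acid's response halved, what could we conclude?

You would be reading one molecule's loss of signal as another's gain of a site, which depends on the supply of sites being fixed. Where a host assembles from the very molecules being observed, that can fail. In a small-molecule gel, even a bulky, exchanging additive can join the fibres and stiffen them while gelator STD falls, probably through slower release. There you would need dissolved concentrations and solid-state spectra to interpret the fall.

Your protein, however, offers one pocket per molecule and remains a soluble monomer. Neither compound can build more of it, so these are the conditions for which competition STD is designed. Record the spectra with identical settings before and after addition, calculate (I₀ − Isat)/I₀, and report that result as evidence that the analogue displaces the amino acid.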